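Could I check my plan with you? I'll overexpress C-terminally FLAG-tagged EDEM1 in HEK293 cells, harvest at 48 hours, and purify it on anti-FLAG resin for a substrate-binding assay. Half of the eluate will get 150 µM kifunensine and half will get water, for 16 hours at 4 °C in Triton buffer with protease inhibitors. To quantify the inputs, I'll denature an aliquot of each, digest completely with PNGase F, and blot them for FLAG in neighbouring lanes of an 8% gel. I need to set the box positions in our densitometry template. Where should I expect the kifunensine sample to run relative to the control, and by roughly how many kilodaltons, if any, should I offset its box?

Your two samples share a transfection, a harvest and an eluate, so signal peptide cleavage and every other modification made in the cell are identical when you split them. Kifunensine given to living cells can slow a glycoprotein's migration by preserving its mannoses, but here it can only affect what happens during 16 hours in the cold.

Some trimming in that interval is conceivable, since EDEM1 carries N-glycans and either it or a copurifying mannosidase could act on them in the water control. Activity should be weak at 4 °C, though, and PNGase F removes trimmed and untrimmed high-mannose chains alike. Complete digestion leaves the same polypeptide in both tubes, with the same asparagines converted to aspartate. Both bands will run below undigested EDEM1 by the same amount.

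A difference that survived digestion would have to lie elsewhere. An occupied active site might protect the protein against clipping, but the cold, the purification and the protease inhibitors leave little reason to expect a distinct shortened species in one half. Any O-linked sugars were added before the split, and appreciable differential trimming of them is implausible. Disulfides might rearrange overnight, but both halves have equal opportunity, and the usual reducing denaturation erases that history.

The inhibitor itself weighs only about 0.23 kDa and binds noncovalently, so it will dissociate in SDS. Triton and digestion buffer can affect migration, but they are matched between neighbouring lanes. They could move both bands slightly against the markers without separating one from the other.

Expect the kifunensine sample to run level with the control, and set the offset to 0 kDa. Use identically sized boxes at the same height, centred on the deglycosylated EDEM1-FLAG band. I am confident that this design will give no resolvable shift.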